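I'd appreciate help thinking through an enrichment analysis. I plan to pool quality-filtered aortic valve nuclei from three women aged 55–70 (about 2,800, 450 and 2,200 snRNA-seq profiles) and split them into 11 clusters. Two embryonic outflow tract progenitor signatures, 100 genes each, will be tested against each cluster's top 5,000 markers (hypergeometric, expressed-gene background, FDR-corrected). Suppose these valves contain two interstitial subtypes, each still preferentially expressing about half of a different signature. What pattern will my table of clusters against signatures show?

You should see two strong hits, with one interstitial cluster enriched for the first signature and the other for the second. Most remaining cells in the table should be nonsignificant, although related mesenchymal clusters may show weaker enrichment through shared genes.

The long marker lists might seem to drown the signal, but the arithmetic is comfortable. With a background of roughly 15,000 expressed genes, a 5,000-gene list captures about 33 of 100 signature genes by chance, with a standard deviation near five. A matching subtype should capture its 50 or so retained genes plus perhaps a third of the rest, giving roughly 65. That is more than six standard deviations above chance and easily survives correction for 22 tests. Even an overlap of 50 would pass. Expect fold enrichment of only about two, because lists this long cap it at three.

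The unequal donor contributions weight the result towards the two larger samples, but pooling about 5,450 nuclei should be enough to resolve two reasonably abundant interstitial subtypes and their distinct signatures.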